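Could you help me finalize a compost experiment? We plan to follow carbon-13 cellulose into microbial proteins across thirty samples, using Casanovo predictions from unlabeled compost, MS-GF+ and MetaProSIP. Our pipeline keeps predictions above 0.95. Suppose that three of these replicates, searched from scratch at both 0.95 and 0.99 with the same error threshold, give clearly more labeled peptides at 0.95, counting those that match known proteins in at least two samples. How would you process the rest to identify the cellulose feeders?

Carry on at 0.95. A loose cutoff becomes a problem when same-mass variants in the database beat reference peptides to their spectra. This happens in mock communities containing carbon-13 E. coli, where tightening to 0.99 before the search recovers more labeled reference peptides than it sacrifices.

In the case you describe, you have already made the comparison that decides the matter for your compost. Because each database gets a fresh search, any spectra that 0.99 would hand back to known sequences are included in its total. It still comes out behind. Whatever the reason, the stricter filter costs you more than it returns.

Here is the plan:

1. Keep the database of predictions above 0.95 from the unlabeled compost.
2. Search the remaining samples with MS-GF+ at a 1% spectrum-level false discovery rate, leaving the other settings unchanged.
3. Measure incorporation with MetaProSIP.
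4. Assign organisms from labeled peptides that match known proteins and recur in at least two samples.

Record the comparison in your methods, and use 0.95 for all thirty samples.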